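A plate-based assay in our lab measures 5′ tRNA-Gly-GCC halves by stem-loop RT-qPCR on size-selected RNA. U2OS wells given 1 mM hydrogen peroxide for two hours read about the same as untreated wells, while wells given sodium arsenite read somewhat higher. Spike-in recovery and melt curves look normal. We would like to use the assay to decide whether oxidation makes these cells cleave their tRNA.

Start with what becomes a PCR template. A half is counted only if a tRNA was cut and stayed cut. Let C represent cutting by RNases freed from RNH1, and R the fraction resealed, probably by RTCB ligase. Template abundance then scales roughly as C × (1 − R), whichever instrument reads it.

Peroxide inhibits RTCB, but C stays near zero, so flat readings cannot rule oxidation out. Arsenite increases C with RTCB still working, giving a modest rise. That rise resists the antioxidant N-acetylcysteine (NAC), so it cannot establish oxidation either. You need a treatment that moves both terms and is blocked by an antioxidant, and menadione meets those requirements.

Give wells 100 µM menadione or vehicle for two hours, each with and without 5 mM NAC. Normalize to the spike-in, and look for a strong increase that NAC erases. Repeat with a non-thiol antioxidant, because NAC can consume menadione chemically.

This picture rests on one cell line, and other groups' findings vary. Check it with a northern blot for halves and for precursor tRNA-Tyr fragments, which mark RTCB inhibition.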